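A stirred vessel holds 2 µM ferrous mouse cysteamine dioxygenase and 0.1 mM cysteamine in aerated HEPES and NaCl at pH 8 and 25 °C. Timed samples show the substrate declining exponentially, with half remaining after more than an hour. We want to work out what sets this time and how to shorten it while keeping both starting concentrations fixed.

Turnover follows v = kcat[E][S]/(KM + [S]). Far below KM, this becomes v = (kcat/KM)[E][S], so the half-life is 0.693/((kcat/KM)[E]).

With enzyme fixed, we must increase kcat/KM. Plain buffer apparently leaves much bound cysteamine attached unproductively through sulfur alone. Glycerol seems to favor amine coordination as well, and at 55% it multiplies kcat/KM roughly sevenfold, predicting a half-life near ten minutes.

Therefore, include 688 µL of 80% glycerol per final milliliter and maintain aeration. Small doses accomplish little, and sucrose, PEG-200 and BSA inhibit. Because evidence is sparse, verify the prediction against a glycerol-free reaction.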